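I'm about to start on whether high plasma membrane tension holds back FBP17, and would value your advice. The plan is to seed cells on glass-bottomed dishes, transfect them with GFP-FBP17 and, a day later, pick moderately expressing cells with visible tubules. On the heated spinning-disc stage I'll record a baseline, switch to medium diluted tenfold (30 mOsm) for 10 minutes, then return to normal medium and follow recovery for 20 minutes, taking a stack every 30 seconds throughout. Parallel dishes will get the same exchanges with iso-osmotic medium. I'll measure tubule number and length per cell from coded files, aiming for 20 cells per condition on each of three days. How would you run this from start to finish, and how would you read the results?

I picture the cell as the medium changes. Water enters within seconds, membrane folds and caveolae flatten, and tension rises. FBP17 is also diluted, perhaps roughly twofold at peak swelling. To explain tubule loss alone, that must take it below its tubulation threshold. Transient expression spans a much wider range, so I can compare swollen cells with untreated cells of equal cytosolic GFP intensity. I expect dilution to be secondary, since tension directly opposes tubulation.

Over the following minutes, the cell sheds solutes and may bleb or rupture, so late frames no longer guarantee high tension. On return it shrinks, and slack membrane folds inward.

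I would prewarm both media, match pH, lock focus and set stacks tall enough for swollen cells. After five minutes of baseline at low laser power, I would exchange gently but completely, follow your timings, and score ruptured cells separately.

I expect tubules to shorten and disappear within the first few minutes, persist in iso-osmotic controls, and return on recovery, perhaps overshooting. I would weight the early frames and exclude round recovery vacuoles from counts. Rapid, reversible loss, at GFP levels that otherwise sustain tubules, supports tension restraining FBP17 tubulation.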